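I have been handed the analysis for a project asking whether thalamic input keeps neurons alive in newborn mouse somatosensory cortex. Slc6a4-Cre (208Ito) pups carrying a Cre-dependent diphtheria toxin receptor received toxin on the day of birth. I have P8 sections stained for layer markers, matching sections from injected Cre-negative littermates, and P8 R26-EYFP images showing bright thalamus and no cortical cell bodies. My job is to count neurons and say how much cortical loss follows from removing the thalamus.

Those images cannot tell me who was vulnerable at birth. Recombination lasts, but fluorescence can fade, and very little receptor is enough to kill. This driver faintly marks layer 6 in newborns and no longer does a week later, so I could lose about half that layer, probably directly.

First, then, I need P0 reporter sections, including cortex and raphe. Anything even dimly labeled goes on my list of possible targets.

Next I need death and microglial stains for every day through P8. Deep-layer death can peak five or six days after injection and be over before our collection.

I will count all layers in equal-width strips and report 100 × ablated count / injected Cre-negative count. Layers 2/3 and 5 can be specificity controls if they are blank at P0.

Finally, I will request separate E11.5 electroporations of the receptor into thalamus and cortex, with toxin at birth. I will call a deficit thalamic if the first reproduces it and the second does not. Lost connections might still contribute in layer 6, and the timing rests on thin evidence, so our own daily series matters.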